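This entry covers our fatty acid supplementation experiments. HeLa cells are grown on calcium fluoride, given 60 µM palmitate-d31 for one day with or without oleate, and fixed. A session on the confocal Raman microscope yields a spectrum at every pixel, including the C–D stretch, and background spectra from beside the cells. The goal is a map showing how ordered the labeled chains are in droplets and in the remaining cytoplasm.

1. **Make the references from phospholipids.** Combine dipalmitoylphosphatidylcholine-d62 (DPPC-d62) and unlabeled dioleoylphosphatidylcholine (DOPC) in chloroform, with the DOPC/DPPC-d62 ratio x running from 0 to 8 every 0.5. This choice matters most. Although droplets are mainly neutral lipid, this series covers almost all cellular band shapes. Palmitic acid-d31 with oleic acid seems closer to what we feed, but misses the narrow, low-wavenumber band of palmitate-loaded droplets. Its liquid blends are too disordered, and it appears to mix incompletely even at two parts oleic to one part palmitic.

2. **Dry spots on calcium fluoride and read about ten places on each at room temperature.** An uneven spot cannot define a single band shape.

3. **Overlay droplets from both treatments on the series.** A fit returns a number even when no standard matches. Set tolerances from your replicates, since support for these references rests mainly on visual comparison in fixed HeLa cells.

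4. **Build a continuous reference, y(x).** Keep 2000–2300 cm⁻¹, remove the slope and normalize. Regress each wavenumber's intensity on x with piecewise cubic Hermite polynomials, placing knots at 0, 2, 4, 6 and 8. This lets pixels fall between standards.

5. **Fit each pixel by least squares to αy(x) + βb + γν + δ.** Here b is measured background, ν is wavenumber, and neither α nor β may be negative. The extra terms keep background from being read as band shape. Mask faint pixels, whose shapes are mostly noise.

6. **Examine residuals at x = 0.** Mark droplets that peak below pure DPPC-d62 as out of range, because the fit probably makes them look too disordered.

7. **Label the map as an order index.** It measures neither composition nor viscosity. Expect palmitate-loaded droplets near 0, cytoplasm around 2–4, and droplets rich in unsaturated fat up to about 5–8. Make little of differences at the top, where disorder levels off.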